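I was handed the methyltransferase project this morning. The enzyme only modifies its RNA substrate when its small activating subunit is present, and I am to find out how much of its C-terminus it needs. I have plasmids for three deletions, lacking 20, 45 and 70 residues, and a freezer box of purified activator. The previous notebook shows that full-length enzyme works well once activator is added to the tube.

My first thought was to add that activator to each purified deletion, but I couldn't interpret a zero. The activator may cover a sticky surface. Full-length enzyme might recover from being made alone because its tail recruits the activator, while a deletion needs protection from synthesis onward. It could even bind activator and stay inactive, so neither the notebook's control nor a binding test protects me.

I will therefore co-express every deletion, and full length, with the activator. I'll capture each through an N-terminal enzyme tag, remove aggregates by gel filtration, and quantify both subunits on a calibrated gel. At equal enzyme concentration, I'll add activator until rates plateau. Activator alone and a co-expressed dead mutant will reveal contaminating activity.

I'll run the mixing version alongside, dividing each rate by the full-length rate from the same route. Activity both ways means the tail is dispensable in vitro. Activity only after co-expression means catalysis doesn't need it. Two negatives suggest a requirement, provided soluble, unaggregated complex formed. Evidence for such rescue is thin, so this comparison is my check.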